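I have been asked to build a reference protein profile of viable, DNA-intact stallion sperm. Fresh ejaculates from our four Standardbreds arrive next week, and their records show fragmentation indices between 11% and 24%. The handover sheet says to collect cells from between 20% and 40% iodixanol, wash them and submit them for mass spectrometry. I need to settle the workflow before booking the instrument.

A rushed profile would credit healthy sperm with proteins from dead and fragmented cells, because those also settle on 40%. I can treat that layer only as a cushion. The split I need comes near 30%, or 1.163 g/ml, so I will suspend the semen at 30% between the 40% and 20% layers, centrifuge, and keep what rises to the 20%/30% boundary. Since few stallions underpin these densities, I will check each band's viability and fragmentation against the raw semen before extracting any protein.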